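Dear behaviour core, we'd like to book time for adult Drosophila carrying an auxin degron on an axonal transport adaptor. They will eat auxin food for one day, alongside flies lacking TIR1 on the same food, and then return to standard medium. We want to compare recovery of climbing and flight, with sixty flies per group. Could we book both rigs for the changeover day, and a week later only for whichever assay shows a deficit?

Auxin itself might alter behaviour, but your flies without TIR1 on the same food control for that. Our hesitation is that the bookings make the last day of dosing stand for the worst state of two quite indirect readouts. A function can coast after a protein is lost, possibly on material already in place. Where replacement of the protein is slow, that function may stop only after dosing has finished.

This occurs with kinesin-1 in C. elegans, where a short pulse leaves adults swimming almost normally, and swimming then fails as crawling recovers. For your adaptor it is only a suspicion, and we can't say whether flight or climbing would be slower. But you could drop an assay just before its defect emerged, or miss a decline that came and went within the week, and report that behaviour as independent of the protein.

Since each behaviour may have its own delay, and depletion may continue on standard food, please book a pilot first. Keep adults on auxin and test both behaviours at several times through the first day, continuing for a few days if either remains normal. Stagger starts so that ages match. Also measure the adaptor in heads after your one-day pulse, to learn how long it stays low. If that period exceeds either onset delay, decline after changeover is possible. For the main run, provisionally reserve both rigs at changeover, 24 hours, 48 hours and a week, with age-matched controls, and we'll adjust those slots to the pilot.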